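If a product still appears, is its usual maker still working? Human cells need a helper protein, COSMC, to build a particular sugar structure, yet some staining for that sugar can survive the helper's deletion. A related protein probably fills in, inefficiently. A stain reveals that something was made, and leaves open which machinery made it.

**Exercise**

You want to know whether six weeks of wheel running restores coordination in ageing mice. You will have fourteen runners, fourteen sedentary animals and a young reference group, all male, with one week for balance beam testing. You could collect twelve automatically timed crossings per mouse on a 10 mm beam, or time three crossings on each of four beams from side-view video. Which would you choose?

**Solution**

The automatic timer keeps only the end product of each trial. Wherever a backup can supply that product, its work gets credited to the normal process. Here a completed crossing corresponds to the stain, walking to COSMC, and crawling to the related helper. An old mouse that shuffles briskly along on its belly would be counted as restored.

The cellular backup is weak, but this one need not be: mice with mild deficits can sometimes crawl a beam in about the time that others take to walk it. Findings vary among laboratories, so test this in your aged animals by comparing the two styles' times on one beam.

Choose the video. Use 12, 10, 8 and 6 mm beams, because groups may separate only on the middle pair or only on the thinnest. With group identities hidden, first mark each trial as a walk (belly clear, paws on top), a crawl (belly dragging or sides clasped) or a failure. Calculate each mouse's walks over all attempts, and compare that, times and slips at every diameter.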